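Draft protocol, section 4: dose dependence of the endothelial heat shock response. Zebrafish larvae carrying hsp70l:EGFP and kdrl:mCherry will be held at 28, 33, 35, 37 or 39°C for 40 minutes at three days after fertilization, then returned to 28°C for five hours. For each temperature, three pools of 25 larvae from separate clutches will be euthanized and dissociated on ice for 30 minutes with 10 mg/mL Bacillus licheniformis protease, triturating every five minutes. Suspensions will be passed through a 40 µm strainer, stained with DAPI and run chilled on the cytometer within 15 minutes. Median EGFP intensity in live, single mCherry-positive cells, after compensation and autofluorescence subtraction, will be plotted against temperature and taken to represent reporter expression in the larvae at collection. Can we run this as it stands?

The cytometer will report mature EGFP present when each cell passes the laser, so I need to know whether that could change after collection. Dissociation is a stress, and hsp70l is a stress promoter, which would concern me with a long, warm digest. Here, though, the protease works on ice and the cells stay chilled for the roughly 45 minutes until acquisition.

Which processes could change the pool of fluorescent molecules in that interval? It can grow only through maturation of EGFP, whether newly translated or already waiting. Five hours of recovery will have let most of the induced protein mature, and chilling greatly slows maturation of the remainder as well as fresh translation. Cold digestion does still provoke some heat shock transcription, a finding that comes from limited experimental data rather than from this argument, but those messages have almost no opportunity to become fluorescent protein.

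The pool could shrink through degradation or leakage. EGFP lasts many hours even in warm cells, and the protease stays outside intact membranes. Cells torn by trituration should admit DAPI and be excluded. The same protection applies to mCherry, so my gate doesn't depend on a surface marker surviving digestion.

With neither gain nor loss appreciable, I only need to be reading the right cells. The mCherry and singlet gates select endothelium, and compensation and autofluorescence subtraction cover spillover and background. The 28°C group supplies an identically handled baseline across three clutches.

I'm confident that the medians will represent endothelial reporter expression at collection, and I would run the protocol as it stands.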